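Dear student,

You might dismiss as noise a gut bacterium that appears after sorting with a sugar-binding protein but was undetected beforehand. Sorting concentrates rare cells, though, so it may be a real binder, as testing it in culture can show. A clean-up rule that serves common cases can systematically erase uncommon ones. That brings me to your project.

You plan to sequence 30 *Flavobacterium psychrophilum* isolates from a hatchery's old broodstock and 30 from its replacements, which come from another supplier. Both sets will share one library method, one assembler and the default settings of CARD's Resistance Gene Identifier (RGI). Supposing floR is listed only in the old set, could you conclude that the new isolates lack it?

You too have a rule that deletes candidates unexamined, and treating both sets alike won't help if only one holds the unusual form. RGI's bitscore cutoff is your clean-up rule, and a different supplier's floR variant could be your rare binder. You might mistake a change of variant for the gene's disappearance.

This cutoff can reject a full-length floR with 99% protein identity, leaving it among the unreported Loose hits. Please run both sets with `--include_loose`. Try at least 80% identity and 80–120% of reference length as initial filters, and check that the alignments cover most of the reference. Cross-check every assembly with ResFinder. If the new set stays negative, report "floR not detected", giving your versions and thresholds.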